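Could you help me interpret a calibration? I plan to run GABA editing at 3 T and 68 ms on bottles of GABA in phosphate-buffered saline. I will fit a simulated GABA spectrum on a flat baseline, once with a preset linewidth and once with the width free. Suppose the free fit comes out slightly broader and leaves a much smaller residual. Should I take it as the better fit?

Yes. A smaller residual can mislead in brain spectra, where a basis without a macromolecule component can let GABA broaden over a neighbouring signal at 3.2 ppm. Your bottles hold only GABA and buffer, so there are no macromolecules and no neighbouring compound for the peak to absorb. The extra width is simply matching the line shape in the bottle. Check as usual that the remaining residual resembles noise, then use the free-width fit for every bottle and build your calibration from those areas.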